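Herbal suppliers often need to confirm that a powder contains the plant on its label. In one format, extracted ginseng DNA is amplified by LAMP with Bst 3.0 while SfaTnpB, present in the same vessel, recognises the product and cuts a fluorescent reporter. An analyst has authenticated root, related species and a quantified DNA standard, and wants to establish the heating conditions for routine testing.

The familiar procedure is to find the strongest amplification between 50 and 65 °C. Its weakness is that this test reports cleavage. A single activated nuclease processes many reporter molecules, so bright tubes may contain no visible ladder, while hotter tubes full of DNA stay dark. Even a temperature that the isolated nuclease tolerates can defeat the assembled assay.

Instead, incubate complete reactions at every second degree from 42 to 54 °C, each with roughly 1,000 target copies, and measure reporter signal against template-free partners. Next, see whether primers or polymerase slow cleavage triggered by heat-inactivated amplicon. Where they do, begin by cutting primers to a third and diluting polymerase and other LAMP reagents by about 30%.

Repeat the cooler incubations on a dilution series, adopting the temperature that dependably detects the least template in a set time without false positives. About 48 °C for 40 minutes is a reasonable expectation. This guidance has a narrow basis and excludes thermophilic nucleases, so validate it against qPCR using real powders and related plants.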